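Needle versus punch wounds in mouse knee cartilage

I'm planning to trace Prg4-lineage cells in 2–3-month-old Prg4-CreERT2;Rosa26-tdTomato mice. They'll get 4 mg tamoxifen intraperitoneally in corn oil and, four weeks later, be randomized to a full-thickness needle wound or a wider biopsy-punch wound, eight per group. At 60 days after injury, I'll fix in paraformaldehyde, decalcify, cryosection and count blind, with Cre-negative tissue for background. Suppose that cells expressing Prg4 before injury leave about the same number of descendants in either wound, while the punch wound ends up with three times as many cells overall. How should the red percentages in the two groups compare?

Your percentage is the number of labelled descendants divided by all wound cells, so it depends on the label staying confined to cells marked before injury. Four weeks should clear tamoxifen well enough that wound cells newly expressing Prg4 remain unlabelled. Incomplete recombination lowers both groups by the same factor and leaves their ratio intact.

Tamoxifen-independent recombination over 60 days could add red cells, since tdTomato reporters are sensitive. To erase a threefold difference, however, it would have to label a substantial share of the extra punch-wound cells, rivalling the deliberate pulse. Leak is usually far below induced labelling, so I would expect at most a slight narrowing. Cre-negative tissue cannot measure it, but a few injured, oil-only Cre-positive mice would.

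The punch wounds should therefore show about one third the red percentage of the needle wounds, for example 10% against 30%. That reflects dilution by unlabelled cells, with no reduction in the Prg4 lineage's output. Report estimated red and total cells per whole wound alongside the percentages, scaling for section sampling, because a single section captures a smaller fraction of the wider wound.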